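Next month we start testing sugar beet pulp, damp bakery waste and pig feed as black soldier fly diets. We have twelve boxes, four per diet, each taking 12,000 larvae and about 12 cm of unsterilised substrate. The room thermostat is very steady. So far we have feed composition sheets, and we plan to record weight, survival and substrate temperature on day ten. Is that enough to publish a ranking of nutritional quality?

It would tell you what yields best in your boxes. A claim about nutrition also needs the temperature inside each box across all ten days.

Your thermostat governs the air, while the substrates behave like small compost heaps. One may surge in the opening days and be cooling just as another warms up. They can read alike on day ten despite an earlier gap of 20 °C or more. Severe heat may make a good feed look poor, and mild warmth may improve a feed's showing.

The main change is to place a logging probe in the core of all twelve boxes when you fill them. Daily hand readings will do if you lack loggers. Heating varies with depth, batch size and aeration, so nobody else's curves can substitute for yours.

On a daily round, measure pH, probe the edges and write down where the larvae cluster, because they may be avoiding the spot you are logging. Weigh a sample as well, and convert successive weights to percent growth per day using 100 × ln(new weight / previous weight) / days between weighings. Count survivors at the end.

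Then graph growth alongside temperature and pH, watching for slowdowns that accompany or follow heating. Summarise each peak's size, date and duration, and fit a repeated-measures model with boxes as subjects to test diet by time. Compare hours above several cutoffs, since reported lethal ambient values of roughly 37–44 °C do not define a lethal core temperature.

Should the diets share much the same thermal history, the worry fades. Should they differ, present your ranking as feed and self-generated conditions combined. Statistics cannot dependably untangle a lone hot diet from its heat.

The effect of this heating on weight has not been pinned down. You can check it by running cooled and uncooled boxes of every diet with identical ration, moisture and stocking density. Verify that the cooled traces overlap. If the weight differences then contract, heat was probably contributing.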